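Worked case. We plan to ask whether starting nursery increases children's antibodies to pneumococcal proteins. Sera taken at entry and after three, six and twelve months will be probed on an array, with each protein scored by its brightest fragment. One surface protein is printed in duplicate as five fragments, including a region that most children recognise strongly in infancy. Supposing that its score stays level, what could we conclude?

The score lets the largest of several parts speak for them all. Any such summary is blind to movement below the leader, so a leader that has already stopped rising makes the whole set seem still.

The region recognised in infancy may be such a leader, having reached a biological plateau or the assay's ceiling before nursery begins. If the other four fragments each rose by one log unit without overtaking it, the maximum would change by zero, although the mean would rise by 0.8. We might wrongly decide that children gain no antibody to this protein. A level score establishes only that the strongest signal is level.

To go further, find out whether the fragments move together. Correlate each pair's normalised log signals across visits within each child, then average over pairs and children. Be suspicious if this strongly bound protein correlates no better than proteins near background. Plot the five fragments against time and inspect raw intensities for saturation. If one is high and flat while others change, rescore the protein as the mean of all five log signals, the bright one included, at every visit.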